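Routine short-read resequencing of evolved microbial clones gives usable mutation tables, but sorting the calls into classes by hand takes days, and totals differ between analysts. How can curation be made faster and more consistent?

Replace hand sorting with a script that applies one agreed set of rules. With breseq, gdtools SUBTRACT removes ancestral variants, ANNOTATE adds gene effects and COUNT tallies classes. For VCF files, use bcftools norm followed by SnpEff. Keep the reference, software versions and thresholds fixed.

Totals usually differ over definitions, so have two analysts classify the same five clones and turn each disagreement into a rule. Count a multigene deletion or mobile element insertion once, merge adjacent changes into one event, and record mutation type separately from coding effect.

Reserve manual review for flagged cases, such as repeats, mixed calls and unassigned junctions. If insertion sequences are active, also flag duplications of target-site length and check their reads for element ends, since breseq can report an insertion as just its duplicated target. Save those decisions in a file the script reads, and rerun the five clones as a test whenever the rules change.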